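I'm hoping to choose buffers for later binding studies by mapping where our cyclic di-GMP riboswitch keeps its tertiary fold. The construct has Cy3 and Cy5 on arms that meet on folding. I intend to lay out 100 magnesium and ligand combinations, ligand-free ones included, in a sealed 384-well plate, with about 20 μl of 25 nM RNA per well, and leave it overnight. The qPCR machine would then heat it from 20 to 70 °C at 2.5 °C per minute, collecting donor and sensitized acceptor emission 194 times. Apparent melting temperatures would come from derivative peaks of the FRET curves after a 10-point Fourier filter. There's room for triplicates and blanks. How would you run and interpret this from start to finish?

You have about 0.5 pmol per well, and derivatives amplify noise, so is that enough signal? Well, 25 nM is only roughly four- to tenfold below usual qPCR probe concentrations, and separating those arms should give a substantial FRET change. You also get a reading every 0.26 °C, so the filter smooths over roughly 2.6 °C, less than a typical transition's width. That should be ample for ranking buffers.

I'd fill 300 wells with the triplicates, scatter blanks among them, seal, equilibrate overnight in the dark, spin down and run the 20-minute ramp. Then subtract blanks, calculate acceptor over total emission, filter, and take the peak of the negative derivative, averaging across replicates.

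Expect apparent melting temperatures to rise with magnesium, and with ligand wherever it binds. Curves that stay low suggest no fold at 20 °C, while those that stay high suggest melting above 70 °C. For binding studies, choose buffers with a clear ligand-induced shift and a bound state that melts comfortably above your working temperature.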